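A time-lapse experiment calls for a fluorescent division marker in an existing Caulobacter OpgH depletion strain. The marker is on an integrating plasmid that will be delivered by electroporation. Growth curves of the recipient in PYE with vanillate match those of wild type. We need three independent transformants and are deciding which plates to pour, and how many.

A transformant colony appears only if a cell acquires the plasmid, survives recovery and selection, and then keeps dividing. The expected count is therefore N × t × s × g, where N is the number of cells and t, s and g are the probabilities of those three successive events.

The growth curves suggest that g is high in PYE. They say nothing about s, because those cells were never transformed or selected. In this background, construction can fail in PYE despite healthy induced growth. When s is close to zero, multiplying N with extra electroporations and plates buys almost nothing.

The term to work on is s, so pour M2G minimal plates containing 0.5 mM vanillate and the selective antibiotic. Grow the recipient, recover it and restreak transformants in M2G with vanillate too, since the vulnerable stage is unknown. Allow three to five days per plating at 30°C. Verified clones can return to PYE with inducer.

PYE's low osmolarity is the suspected cause, but the evidence is qualitative. Carrying a parallel aliquot through PYE will check the medium's effect in your hands.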